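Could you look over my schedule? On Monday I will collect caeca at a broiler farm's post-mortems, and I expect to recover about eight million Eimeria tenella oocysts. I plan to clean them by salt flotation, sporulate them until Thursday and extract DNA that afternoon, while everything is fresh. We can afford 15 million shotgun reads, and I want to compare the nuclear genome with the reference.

Move your extraction to about five weeks after harvest. Thursday's DNA could give almost no parasite reads, probably because chicken and bacterial DNA outlasts cleaning and decays only slowly. Keep the oocysts agitated in 2% potassium dichromate at about 21°C, and don't freeze them. Nuclear coverage can rise to some forty times the harvest level, mostly well after sporulation, with no meaningful cost in organellar reads. The timing rests on limited evidence, so extract a small aliquot weekly and proceed when qPCR shows parasite nuclear copies per nanogram levelling off.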